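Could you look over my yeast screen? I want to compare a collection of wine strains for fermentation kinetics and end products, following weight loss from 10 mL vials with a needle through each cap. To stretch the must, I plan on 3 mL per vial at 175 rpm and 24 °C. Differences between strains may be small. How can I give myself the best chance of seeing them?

Raise the fill to 5 mL and switch off the shaker. Agitation makes replicates diverge, probably by adding oxygen. Your 3 mL fill would also push acetaldehyde and acetic acid far past anything typical of wine, although average CO2 release would resemble a larger shaken vessel's. Shaking 5 mL usually lowers acetic acid instead, but remains noisier than leaving it still.

Findings differ among labs, so try all three setups with four strains and six replicates. Calculate each trait's within-strain coefficient of variation (100 × SD/mean), average over strains, and favour the lowest values.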